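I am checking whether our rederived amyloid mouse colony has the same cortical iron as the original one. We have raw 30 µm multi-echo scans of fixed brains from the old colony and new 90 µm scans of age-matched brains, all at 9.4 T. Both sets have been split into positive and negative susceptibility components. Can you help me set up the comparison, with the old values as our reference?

Your reference needs rebuilding first. In this tissue, bigger voxels do not simply weaken both DECOMPOSE-QSM components. The paramagnetic one grows as the diamagnetic one weakens, so an unchanged colony could appear to have gained iron.

Cut the old k-space down to 90 µm over the same field of view. Rerun everything from phase unwrapping through decomposition with the same physical kernel sizes, since averaging maps will not reproduce the bias. Compare the new brains with that reference. The effect is only lightly documented, so gauge it from each old brain's change after cropping.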